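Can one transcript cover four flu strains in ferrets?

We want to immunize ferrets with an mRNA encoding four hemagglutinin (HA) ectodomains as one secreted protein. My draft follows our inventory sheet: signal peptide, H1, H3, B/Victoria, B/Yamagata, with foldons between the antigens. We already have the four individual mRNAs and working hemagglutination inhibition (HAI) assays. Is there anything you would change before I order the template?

I would split it into two mRNAs. Make one signal peptide, B/Victoria, H3, and the other signal peptide, B/Yamagata, H1.

Your draft puts both B HAs behind other antigens, where B HA can elicit weak HAI titers even with a foldon on each side. Moving both to the front of one chain would still leave one at risk, because following another B HA carries the penalty too. Influenza A HAs remain immunogenic downstream.

Keep the whole ectodomains, and join each pair with a foldon flanked by glycine-rich linkers, using a long linker after the foldon. Any later addition belongs at the C-terminus.

This default rests on limited mouse evidence with one B/Victoria strain, so check it in your ferrets. Confirm that both proteins are secreted at full length, then immunize alongside a mixture of your individual mRNAs. For all four strains, subtract the control's mean log2 titer from the candidate's to get d. Report the geometric mean titer ratio, 2^d, with its confidence interval.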